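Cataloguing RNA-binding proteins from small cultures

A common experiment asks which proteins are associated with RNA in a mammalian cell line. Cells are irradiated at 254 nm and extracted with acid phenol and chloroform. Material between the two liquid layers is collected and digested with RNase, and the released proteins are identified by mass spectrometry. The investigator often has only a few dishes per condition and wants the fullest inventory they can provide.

With scarce material, replace irradiation with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. This recovers much more protein, probably because UV links only a small fraction of bound molecules. Recovery remains RNase-dependent, and abundant non-binders such as actin and histone H3 stay excluded. The evidence covers only a few markers in HEK293T cells, so blot your own preparations alongside UV, uncrosslinked and no-RNase controls. Because formaldehyde can also capture indirect partners, reserve UV for confirming that important hits contact RNA directly.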